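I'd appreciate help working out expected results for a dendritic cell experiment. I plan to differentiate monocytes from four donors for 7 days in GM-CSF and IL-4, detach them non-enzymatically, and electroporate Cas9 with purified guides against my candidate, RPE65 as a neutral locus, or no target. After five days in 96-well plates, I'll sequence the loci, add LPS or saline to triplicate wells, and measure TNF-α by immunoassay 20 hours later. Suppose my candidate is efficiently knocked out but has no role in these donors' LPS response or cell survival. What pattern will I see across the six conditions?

Your cells are built to sense danger, so I'd first consider whether editing itself changes their response. Electroporation stress and any early TNF burst play out over hours to a day or two, and Cas9 complexes largely decay within a few days, against your five-day rest. Guides bearing a 5′ triphosphate, or endotoxin in the Cas9, could cause longer-lasting priming or tolerance, but synthetic or phosphatase-treated guides and clean protein make that unlikely. All three arms also share the delivery, so it would have to nearly abolish the LPS response to change the pattern.

Cutting is the one thing your no-target arm lacks. However, a specific guide makes only about two breaks per cell, mostly repaired within days, and these nondividing cells have no growth difference to compound. Any effect should be small beside LPS induction, and RPE65 matches it.

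The assay's ceiling is also worth checking. As a rough estimate, 20,000–50,000 cells in 200 µL might yield 1–20 ng/mL TNF-α, whereas many immunoassays top out around 1 ng/mL, so you'll probably need to dilute the supernatants. Secretion peaks well before 20 hours, but plenty should remain in the medium.

You should see three low saline values, from undetectable to tens of pg/mL, and three similarly high LPS values, roughly a hundredfold greater. Donors may differ severalfold, but within each donor the candidate knockout should match RPE65, with no-target about the same. Sequencing should show editing at each targeted locus only in its own arm.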